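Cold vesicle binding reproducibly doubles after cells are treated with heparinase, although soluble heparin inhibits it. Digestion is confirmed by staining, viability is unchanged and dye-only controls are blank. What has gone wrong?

Probably nothing. Heparan sulfate forms a bulky, negatively charged coat, and removing it can let vesicles reach other receptors. Soluble heparin is more highly sulfated and can still inhibit by coating vesicle proteins, so its effect doesn't prove that cellular heparan sulfate is the receptor. Heparan sulfate can hinder fibroblast vesicles binding to fibroblasts, but it helps in some other pairings, so confirm its role in yours.

Two alternatives deserve a check. Digestion may expose matrix or make cells retract, letting vesicles stick beside them. Take confocal stacks with a membrane stain and count only puncta on the cell surface. Less likely, leftover enzyme is bridging vesicles to cells, or a contaminating protease is uncovering sites. Extra washes address the first, and recombinant enzyme from another supplier addresses the second.

Next, compare buffer, active enzyme and heat-inactivated enzyme, each with and without heparin during binding (10 µg/ml, or your usual dose). Include coated wells without cells. If only active enzyme raises binding on cells, loss of a barrier is the best explanation. If heparin still inhibits after digestion, it is probably blocking attachment to something other than heparan sulfate. If your stain detects only stubs, add 10E4 to see how much intact chain remains.

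For confirmation without enzyme, knock down EXT1, or grow cells in 25 to 30 mM chlorate for 48 hours, remembering that chlorate reduces sulfation but leaves the chains. A matching rise would justify reporting that heparan sulfate limits binding in these cells.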